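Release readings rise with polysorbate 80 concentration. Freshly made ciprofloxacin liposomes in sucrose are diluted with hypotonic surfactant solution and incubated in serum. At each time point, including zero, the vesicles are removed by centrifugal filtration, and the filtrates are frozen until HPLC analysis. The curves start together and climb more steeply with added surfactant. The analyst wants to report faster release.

The usual approach reads more free drug as faster release, which can mislead when liposomes have been frozen. Polysorbate 80 then agglomerates them despite sucrose, and compatible surfactants mainly add a burst ahead of slowed release from crystallized drug.

Here, only the filtrates entered the freezer. The vesicles had already been removed, so freezing could not alter their leakage. Thaw and mix the filtrates fully, quantify as normal, and compare the slopes with the untreated control. Report the steeper curves as faster release from the liquid formulation.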